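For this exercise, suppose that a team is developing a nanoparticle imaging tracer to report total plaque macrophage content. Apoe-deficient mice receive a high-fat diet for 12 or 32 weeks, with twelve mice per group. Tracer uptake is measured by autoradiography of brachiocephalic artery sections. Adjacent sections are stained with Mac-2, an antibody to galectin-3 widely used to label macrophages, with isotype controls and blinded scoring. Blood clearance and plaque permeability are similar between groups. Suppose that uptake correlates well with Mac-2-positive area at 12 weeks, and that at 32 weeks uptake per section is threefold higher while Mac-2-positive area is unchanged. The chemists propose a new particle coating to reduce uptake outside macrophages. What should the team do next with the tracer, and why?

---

The coating proposal assumes that the extra uptake at 32 weeks lies outside macrophages. The evidence shows only that two measurements have diverged, and either could be responsible.

Greater delivery is an unlikely explanation because clearance and permeability are similar. Blinding makes scoring bias unlikely, and mismatch between adjacent sections should not produce a consistent threefold difference across twelve mice. Trapping in necrotic core or matrix remains plausible, as does greater uptake per macrophage.

The reference needs equal scrutiny. Mac-2 detects galectin-3, a regulated, secreted lectin whose expression appears, in the limited experimental work so far, to vary with macrophage state and which other plaque cells can also make. Older plaques could contain many macrophages that express too little to pass the staining threshold. Isotype controls reveal nonspecific antibody binding but cannot reveal missed cells. The agreement at 12 weeks supports the stain only in younger lesions.

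Positive area also measures something different from radioactivity. A pixel counts once however densely cells are packed, whereas tracer signal keeps adding. Packing alone seems unlikely to account for a threefold gap, but together with reduced galectin-3 it could hide a real increase in macrophage content. In that case the tracer would be working, and tuning its coating to match Mac-2 could remove the very sensitivity it was designed for.

These explanations predict different things at cellular resolution. Missed macrophages would place the excess tracer in Mac-2-poor regions rich in otherwise identifiable macrophages. Off-target retention would place it in acellular areas or among other cells. Greater uptake per cell would leave it in macrophages whose number had not risen, which the proposed coating would not address. The present data cannot choose among these, so it is fairly certain that reformulation is premature.

The team should keep the tracer unchanged and recount macrophages at both ages independently of galectin-3, using nucleated cells positive for both CD68 and CD45, since smooth muscle-derived cells can acquire CD68. Those counts should be registered to the autoradiographs. A new coating is warranted only if the excess signal lies where macrophages are absent.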